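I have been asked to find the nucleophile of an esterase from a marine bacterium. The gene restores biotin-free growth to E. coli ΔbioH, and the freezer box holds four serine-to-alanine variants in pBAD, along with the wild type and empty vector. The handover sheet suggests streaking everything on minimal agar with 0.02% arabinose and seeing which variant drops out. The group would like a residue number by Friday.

How much activity does a colony actually require? A cell gets by on a few hundred biotin molecules, and that dose of arabinose lifts expression roughly fiftyfold. Even an enzyme missing its nucleophile might keep up, so perhaps nothing would drop out.

My deciding plate will therefore have no arabinose. I will use M9 with 0.2% glycerol, 0.05% vitamin-free Casamino acids, antibiotic and 0.1 U/mL avidin, relying on the promoter's basal expression. All six strains also go on that medium plus 0.02% arabinose, and on a viability plate with biotin and no avidin.

The uninduced plate counts provided the wild type grows well and the vector does not. If the wild type needs help, I will add the least arabinose that works.

A variant that grows only when induced could well be my nucleophile mutant, as could one that fails on both selective plates. Poor folding would look the same, so Friday's answer stays provisional until I compare purified proteins from 3 to 100 nM.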